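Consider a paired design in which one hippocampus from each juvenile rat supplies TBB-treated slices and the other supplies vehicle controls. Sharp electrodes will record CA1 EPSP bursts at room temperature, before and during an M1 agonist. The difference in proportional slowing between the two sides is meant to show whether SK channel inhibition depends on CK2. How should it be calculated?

Let vehicle decay be D, and let TBB multiply it by b. If the agonist multiplies it again by a, the normalized response is abD/bD = a. Thus b disappears, however well the animals are paired.

But CK2 inhibitors make b roughly 1.2–1.4, and TBB slows decay even without working SK channels. In TBB, a can be near 1 although the agonist still about halves somatic SK current.

Since findings depend on the lab, estimate b yourself. Divide raw pre-agonist decay in TBB by its vehicle partner, at comparable voltage and EPSP amplitude. If the confidence interval stays close to 1, compare a between sides and confirm any block with a chemically different inhibitor.

Otherwise, a lost response decides nothing, and you need a quantity specific to SK. Record tails by perforated-patch voltage clamp before agonist, during it and in 100 nM apamin. Calculate (during − apamin)/(before − apamin). Test whether TBB moves this toward 1 relative to vehicle, and state the conclusion for somatic channels only.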